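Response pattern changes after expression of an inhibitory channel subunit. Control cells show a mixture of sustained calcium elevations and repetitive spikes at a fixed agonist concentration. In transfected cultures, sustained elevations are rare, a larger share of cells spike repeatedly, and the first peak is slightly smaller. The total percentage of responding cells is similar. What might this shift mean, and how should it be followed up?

The likeliest meaning is that calcium entry is reduced but not abolished. A plateau needs strong influx, whereas spiking needs only enough to refill the stores, so partial inhibition turns sustained responders into oscillators. The unchanged responder percentage fits, because the initial response comes mainly from store release.

The smaller first peak could simply reflect lost influx, although lower store content or weaker receptor signalling could also contribute. I would follow up in this order:

- Apply 1 to 2 µM thapsigargin in calcium-free buffer, then restore 2 mM calcium. Normal release with a slower add-back rise supports reduced store-operated entry, while smaller release suggests underfilled stores.
- If the target is ORAI, add 5 µM gadolinium to spiking cells in saline without phosphate or bicarbonate. Even a flat add-back can hide enough influx to sustain spikes. If they stop, residual entry was probably responsible.
- Run an agonist concentration series in calcium-free buffer. A rightward shift despite normal stores points to weaker receptor or IP3 signalling.
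- Plot response type against expression in individual cells, alongside a tag-only control. Partial inhibition predicts plateaus at low expression, spiking at intermediate levels and perhaps single transients at the highest.
- Titrate a channel blocker onto controls, such as 0.3 to 10 µM GSK-7975A if the target is ORAI. Reproducing the shift argues against an expression artefact.

Report sustained, oscillating, single-peak and silent cells separately across at least three transfections, since percentage oscillating alone would make inhibition look like stimulation.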